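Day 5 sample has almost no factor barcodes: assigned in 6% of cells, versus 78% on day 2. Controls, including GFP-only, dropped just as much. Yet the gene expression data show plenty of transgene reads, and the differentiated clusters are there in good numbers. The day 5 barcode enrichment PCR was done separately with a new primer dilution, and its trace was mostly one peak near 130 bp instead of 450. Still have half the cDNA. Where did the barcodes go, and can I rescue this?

The barcodes are almost certainly still in your cDNA, so this should be rescuable. The 130 bp peak looks like primer dimer from a failed enrichment PCR. Equal loss in the controls, with plenty of transgene reads, argues against silencing or selection. I'd suspect the new dilution, through a wrong concentration, wrong primer or degradation.

- Make fresh dilutions from the stocks, checking the primer identities, and return to the day 2 conditions.
- Test on day 2 cDNA first, comparing fresh and suspect primers, with a no-template control. Then try 1 to 2 ng of day 5 cDNA.
- If dimers persist, use a hot-start polymerase, lower the primers to about 0.2 µM, and try annealing a few degrees higher.
- Once you see 450 bp, run several parallel reactions with as few cycles as possible to limit chimeras, keeping some cDNA back. Clean up with 0.7 to 0.8x SPRI and check the trace before sequencing.

If day 2 amplifies and day 5 doesn't, check the day 5 cDNA trace, re-clean it and try nested PCR. Resequencing the failed library would mostly buy more dimer.

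The cDNA retains its cell barcodes and UMIs, so the new reads will match your existing expression data.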